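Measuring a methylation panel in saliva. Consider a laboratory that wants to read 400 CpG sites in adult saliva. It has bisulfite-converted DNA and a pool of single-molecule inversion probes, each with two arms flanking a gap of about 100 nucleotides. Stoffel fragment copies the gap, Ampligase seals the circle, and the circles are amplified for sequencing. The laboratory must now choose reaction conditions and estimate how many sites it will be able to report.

The polymerase's Km suggests supplying micromolar dNTPs, yet in this reaction more nucleotide can mean fewer inserts. Correct circles compete with empty and chimeric ones, so faster synthesis need not favor them. The mechanism is unsettled.

Begin instead at 5–50 nM dNTPs and fill for 16 hours at 50 °C, using 100 ng of DNA and 25 pM of each probe in 25 µL. Short or hot fills lose much of the yield. Nucleotide will not run out, because maximum demand is genome copies × targets × gap length. Here, 30,000 × 400 × 100 is about 2 fmol, against 125 fmol supplied at 5 nM.

The evidence is limited and laboratories disagree, so test the whole panel at 5, 50 and 500 nM, each at 50 and 53 °C. Sequence the products, since empty circles also raise library concentration. Among conditions with a high fraction of insert-containing reads, take the one that brings the most targets to 20 reads. Without rebalancing, perhaps only 200 of these sites will be usable.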